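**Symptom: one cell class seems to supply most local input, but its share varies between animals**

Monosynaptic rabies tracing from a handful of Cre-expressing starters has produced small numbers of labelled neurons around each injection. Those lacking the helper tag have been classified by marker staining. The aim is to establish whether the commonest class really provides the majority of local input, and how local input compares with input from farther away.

Measure how many cells your protocol labels in several animals lacking Cre, at exactly the experimental survival time. Keep virus lots, doses, coordinates and sampling the same as well. Helpers, including split-ATG versions, can make enough receptor without recombination for correctly pseudotyped tracer to enter directly. The affected cells show no tag, increase with time, and can account for all local labelling in a sparse brain. Their number depends on your preparation, so published values cannot substitute.

Check that control labelling is confined to the injection area, then correct only that area. The local-to-distant ratio becomes (mean local count − mean control count)/mean distant count.

Now challenge each brain with the largest control count, Bmax. If its local total L is no greater, retain it but describe that labelling as indistinguishable from background. Otherwise, recompute its ratio with L − Bmax. For the leading class, with count C, assume that every spurious cell belongs to it and calculate (C − Bmax)/(L − Bmax). Call the class dominant only if this remains above one half, and show raw and control counts alongside.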